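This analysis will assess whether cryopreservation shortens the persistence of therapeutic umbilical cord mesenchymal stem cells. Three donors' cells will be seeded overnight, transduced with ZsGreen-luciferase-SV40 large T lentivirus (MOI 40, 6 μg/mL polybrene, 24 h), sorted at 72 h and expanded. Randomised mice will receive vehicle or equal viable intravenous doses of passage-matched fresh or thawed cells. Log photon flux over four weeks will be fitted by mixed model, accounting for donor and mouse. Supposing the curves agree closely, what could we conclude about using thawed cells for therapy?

Interpretation is limited by the vector, which carries SV40 large T as well as the reporters. Large T inactivates p53 and Rb, suppressing senescence and altering apoptosis, both routes by which freezing injury could shorten persistence. It also drives proliferation, so flux may reflect regrowth as well as survival. Its presence in both arms does not cancel this, because it could erase the very difference being tested. Closely agreeing curves would therefore show only that thawing has little effect on these modified cells. They would not establish that thawed therapeutic cells persist as well as fresh ones, and that comparison should be run with a reporter-only vector in low-passage cells.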